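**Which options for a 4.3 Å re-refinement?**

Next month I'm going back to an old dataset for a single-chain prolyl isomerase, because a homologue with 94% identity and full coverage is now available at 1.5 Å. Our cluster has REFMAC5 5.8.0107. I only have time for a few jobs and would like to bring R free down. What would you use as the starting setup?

**Best answer:** Switch riding hydrogens off with MAKE HYDROGEN NO. People leave them on because they cost no parameters, but with a single chain worse than 3 Å, REFMAC5 usually gives an R free about half a percentage point higher that way. Don't spend jobs on manual X-ray weights either, as they usually lose narrowly to automatic weighting. Your best opening bet is two consecutive runs. Do 40 cycles with ProSMART restraints from your homologue, then give the output 20 jelly-body cycles using RIDG DIST SIGM 0.01 and no external restraints.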